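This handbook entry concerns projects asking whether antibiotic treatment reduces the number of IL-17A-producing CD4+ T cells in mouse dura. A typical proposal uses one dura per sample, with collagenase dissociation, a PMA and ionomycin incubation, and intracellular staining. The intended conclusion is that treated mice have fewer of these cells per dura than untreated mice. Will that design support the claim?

Most people would prepare a suspension and stimulate it as they do spleen. With mouse dura, that gives substantially lower immune cell viability than stimulating the whole membrane before digestion, likely though not certainly as a result of the order. A claim about cell numbers therefore needs a recovery check first.

1. Test both orders on a few matched duras in one session with shared reagents, so that day and batch cannot explain a difference.
2. Include unstimulated samples for each order, because they define background staining.
3. Add cells from the stimulation medium back to each whole-tissue digest, because discarding them understates recovery.
4. Count live CD4+ cells with beads. This matters most, because percent viability also rises when dead cells are simply lost.
5. Compare IL-17A signal, because extra survivors are little help if producers become undetectable.
6. Adopt whole stimulation if it gives more live cells and equal or stronger signal. Take either order in a tie, and digest first if that does better. Apply the chosen order to both groups so that their counts are comparable.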